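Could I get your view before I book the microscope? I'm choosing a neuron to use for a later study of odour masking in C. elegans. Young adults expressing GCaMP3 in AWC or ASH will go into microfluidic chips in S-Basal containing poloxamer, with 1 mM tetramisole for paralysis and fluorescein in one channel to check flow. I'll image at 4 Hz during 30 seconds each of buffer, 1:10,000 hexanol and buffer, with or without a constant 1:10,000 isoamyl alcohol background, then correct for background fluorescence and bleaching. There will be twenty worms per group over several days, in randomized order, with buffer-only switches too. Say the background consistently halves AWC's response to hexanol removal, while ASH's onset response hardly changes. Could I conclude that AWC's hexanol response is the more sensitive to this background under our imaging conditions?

GCaMP3 reports calcium changes, and these two neurons signal in opposite directions: AWC is suppressed by odour and rebounds on removal, while ASH responds when an aversive stimulus arrives. So removal for AWC and onset for ASH are the right events to measure. Their raw amplitudes needn't match, because you're comparing each neuron with itself, with and without the background.

I do wonder about ASH responding to the blue excitation light or the flow switch, since a large artefact could make its response look unchanged. But your buffer-only switches would reveal that, and the onset comes 30 seconds into imaging. Tetramisole and poloxamer are shared across groups, and randomizing the order covers day-to-day drift. AWC also senses isoamyl alcohol, so a constant background holding down its rebound makes sense, and that is the kind of interference you want to study.

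So yes, AWC's hexanol response would be the more sensitive at these concentrations and under these conditions. Report the fractional reductions with a direct comparison between the neurons, and book the microscope.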